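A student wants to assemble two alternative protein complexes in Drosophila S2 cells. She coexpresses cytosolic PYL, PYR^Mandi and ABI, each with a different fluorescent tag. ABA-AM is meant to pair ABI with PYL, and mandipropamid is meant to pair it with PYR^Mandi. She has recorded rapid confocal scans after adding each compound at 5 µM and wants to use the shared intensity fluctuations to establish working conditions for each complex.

**1. Why is it insufficient to analyze only the intended pairs?**

PYR^Mandi was engineered from an ABA receptor and can still respond to ABA. At 5 µM ABA-AM, expect weak PYR^Mandi–ABI binding even with PYL competing. Mandipropamid should not detectably activate PYL. She must analyze both receptors under each treatment to see this asymmetry.

**2. How can she tell weak binding from none?**

She should fit a diffusion model to each cross-correlation. Weak binding gives meaningful parameters, whereas noise that prevents meaningful convergence scores zero. She then calculates R = max(Gij/Gi, Gij/Gj), where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes. Efficiency is (R − Runlinked)/(Rtandem − Runlinked), using unlinked fluorophores and tandem fusions measured that day. Only cells with all three intensities within threefold should count.

**3. Which dose should she use?**

She should titrate ABA-AM downward. Around 200 nM, expect off-target binding below 10%, with PYL still recruiting ABI. That guidance rests on limited mammalian evidence, so she must confirm both tolerable leak and sufficient intended binding in S2 cells.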